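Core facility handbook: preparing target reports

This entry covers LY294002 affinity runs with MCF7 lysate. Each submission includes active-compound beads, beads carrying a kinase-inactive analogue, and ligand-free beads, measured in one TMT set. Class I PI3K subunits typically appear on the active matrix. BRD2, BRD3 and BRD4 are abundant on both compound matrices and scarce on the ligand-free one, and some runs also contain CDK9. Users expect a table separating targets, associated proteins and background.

A rushed report would discard the three BRD proteins as background or list BRD4 as a CDK9 passenger, and so omit likely targets.

1. Calculate enrichment against ligand-free beads. An analogue that no longer binds kinases can still bind bromodomains.
2. Read the three proteins together. BRD2 and BRD3 lack BRD4's CDK9-recruiting motif, so their enrichment points to bromodomain binding even when CDK9 is recovered.
3. Report them as putative direct binders, with indirect capture not excluded. Competition and mutagenesis support this for LY294002. Unrelated ligands such as VI16743 also enrich the trio, so do not require a familiar acetyl-lysine mimic.
4. Run separate dose series of free LY294002, a BET inhibitor and a selective CDK9 inhibitor, because free ligand alone removes partners along with targets. Loss with the BET inhibitor and retention when CDK9 is displaced support direct binding.
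5. Locate the site with BRD4 Y97A and Y390A, which disable the first and second pockets respectively. Avoid judging potency on beads that bind both domains, where a competitor selective for one looks misleadingly weak.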